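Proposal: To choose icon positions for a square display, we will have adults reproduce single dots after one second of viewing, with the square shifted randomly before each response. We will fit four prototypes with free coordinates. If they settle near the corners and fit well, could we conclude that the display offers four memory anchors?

Review: People might simply leave the cursor on the dot, but shifting the square prevents that. My concern is that the conclusion is also an input. When a model's structure is dictated, its adjustable parts absorb whatever was omitted. NMR fits allowing one curve per fat crystal form can report an absent form, probably because its curve collects the leftovers. Here, your coordinates would absorb any additional attractors, leaving too few anchors in compromise positions.

Prototype fits can undercount as well as misplace, and four corners is as untested as four quadrants. Please map the whole density. Start about 500 random dots and pass each response to a new participant for about 20 rounds, continuing until the distribution settles. Expect graded regions near edges and vertices. Smooth at about 0.025 of image size, keep peaks that survive other widths and splitting the chains, and report viewing time and smoothing with the count.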